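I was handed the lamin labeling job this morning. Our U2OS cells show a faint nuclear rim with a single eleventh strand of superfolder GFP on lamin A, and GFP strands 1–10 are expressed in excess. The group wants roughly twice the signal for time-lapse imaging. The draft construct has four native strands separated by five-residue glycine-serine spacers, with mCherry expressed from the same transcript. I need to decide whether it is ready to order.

My first question is whether this strand still works when repeated. That can fail with mNeonGreen3A, whose native copies add little signal, probably because their hydrophobic residues stick together. For that protein, I would trim the tail and screen aspartate-ended variants as arrays before committing.

Our strand comes from superfolder GFP, however, and it repeats well with these spacers. I can expect four copies to give roughly two to three times the signal of one, which meets the request. Edits intended for another fluorescent protein might only weaken it. Lamin A already provides a folded fusion partner, and the large fragment is plentiful.

So I will order the construct as drawn. When it arrives, I will run the ordinary check against a matching one-copy construct. In cells expressing the large fragment, I will take the median green-to-mCherry ratio for each and divide the four-copy value by the one-copy value. I will also make sure the rim looks normal and that bright cells have no aggregates. Then the time-lapse work can start.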